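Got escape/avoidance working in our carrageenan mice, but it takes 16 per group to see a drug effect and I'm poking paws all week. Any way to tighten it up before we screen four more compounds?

Your surest saving is to run all four compounds against shared vehicle and positive controls, with every treatment represented each day. At 16 per group, one vehicle group instead of four saves 48 mice.

To cut scatter, stagger the carrageenan injections so every mouse is tested at the same interval, typically three hours, and fix the dosing interval, lux and filament. Set exclusions in advance for mice without swelling or hypersensitivity before dosing.

In your existing data, try scoring only the last 10 to 15 minutes, when avoidance has developed, with unstimulated light time as a covariate if you recorded it. A 20% drop in SD takes you from 16 to about 11 per group. If you pool sexes, check that vehicle mice of each shift toward the light, since a sex that doesn't would dilute the drug effect and need its protocol adjusted. If none of that helps, find active, nonsedating doses by von Frey and open field first.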